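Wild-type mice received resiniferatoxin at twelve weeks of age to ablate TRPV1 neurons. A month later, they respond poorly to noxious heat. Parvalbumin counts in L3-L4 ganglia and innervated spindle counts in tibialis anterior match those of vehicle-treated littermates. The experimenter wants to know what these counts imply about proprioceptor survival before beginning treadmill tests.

Lumbar and leg counts usually stand in for all proprioceptors, which fails when killing depends on muscle target. Among N cells, a subtype with share s and killed fraction k loses Nsk, so the count falls by the fraction sk. For back proprioceptors at L3-L4, s is about 0.1, hiding their loss. Trpv1-Cre reaches these cells through embryonic expression, and therefore requires checking thoracic ganglia, back muscle and median motor column boutons.

Here, however, killing required TRPV1 protein at twelve weeks. Embryonic expression is irrelevant, so k should be near zero for back and limb alike. Accept the usual counts and begin treadmill testing.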